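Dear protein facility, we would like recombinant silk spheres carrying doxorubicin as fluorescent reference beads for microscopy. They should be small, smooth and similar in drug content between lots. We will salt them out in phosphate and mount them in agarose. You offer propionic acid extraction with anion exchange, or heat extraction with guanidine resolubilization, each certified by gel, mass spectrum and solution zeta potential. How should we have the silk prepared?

Our certificate describes an ingredient, whereas all your requirements apply to the object built from it. Chemically identical chains can assemble differently after different handling, perhaps because they retain different folds or trace contaminants.

For your beads, that handling is purification. The certificate might suggest that acid-purified silk, being less negative, would take up less drug. Its spheres can actually be about twice as negative and hold roughly 1.7 times as much, on preliminary evidence. They also tend to be larger and porous. If you alternated routes, you could mistake a change of beads for microscope drift.

Order the heat and guanidine route every time. Should you need to use an acid lot, have us precipitate it with 20% ammonium sulfate, dissolve it in 6 M guanidine thiocyanate and dialyze it against 10 mM Tris, pH 7.5. Treating both kinds of stock this way brings sphere size and appearance together. Whether charge and loading follow is unknown, so accept each lot only after measuring both on the finished beads.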